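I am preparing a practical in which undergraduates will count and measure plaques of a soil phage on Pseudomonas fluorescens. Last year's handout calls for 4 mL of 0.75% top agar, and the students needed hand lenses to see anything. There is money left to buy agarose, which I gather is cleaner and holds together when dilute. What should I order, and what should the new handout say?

Order plain bacteriological agar and draft the handout around a 0.3% overlay (3 g/L in broth) on 1.5% bottom agar. The firmness that makes agarose convenient probably also slows phage spread. Percentage for percentage in dilute overlays, it can cut plaque width by half or more and cost you counts. The old recipe may also have been hiding most of the plaques, as 0.75% agar can understate titer severalfold.

Rehearse before term, because these expectations come from limited work with 10 mL overlays and your thinner layer may differ. Run a dilution series through 0.2%, 0.3% and 0.5% agar on duplicate plates, three separate times, changing nothing else. Divide each count by the product of milliliters plated and dilution, and compare the logarithms. If 0.2% gives no more than 0.3%, recovery has leveled off and 0.3% will suit the class. If the count is still climbing, use 0.2%, provided it sets, with fewer plaques per dish.

Tell students to leave plates flat for 30 minutes at about 20 °C, longer for 0.2%, and to incubate them lid-up.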